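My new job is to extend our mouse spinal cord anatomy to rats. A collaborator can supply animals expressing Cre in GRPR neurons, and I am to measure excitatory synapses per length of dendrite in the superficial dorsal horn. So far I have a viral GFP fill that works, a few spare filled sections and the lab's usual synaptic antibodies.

Most people would stain for Homer and count puncta inside the fill. In mouse GRPR neurons, though, that misses many synapses because they stain so weakly, even while adjacent synapses are bright and Homer1 mRNA is normal. I don't know whether rats share this trait, and handsome neuropil staining won't tell me.

I'll first look for Homer inside the filled spines on my spare sections. Unless they consistently contain clear puncta, I'll co-inject Cre-dependent PSD95-tagRFP with the GFP vector. Mouse doses, coordinates and the roughly 18-day survival will need piloting in rats.

I'll then take high-resolution stacks, keep separable dendrites expressing both constructs, count red puncta in spines and shafts, and divide by traced length. Most spines should be tagged. The proportion of tagged sites without Homer will estimate what the antibody misses.

Added PSD95 can alter synapses and may not mark them all, so I want GFP-only rats for spine density, plus a stain confirming glutamatergic partners. Any direct comparison with mouse GRPR cells will need the tag in both species.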